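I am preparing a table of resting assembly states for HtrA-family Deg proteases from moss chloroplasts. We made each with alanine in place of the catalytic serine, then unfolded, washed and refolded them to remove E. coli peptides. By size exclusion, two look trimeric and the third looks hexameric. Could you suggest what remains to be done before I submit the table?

Add a wild-type measurement for every row. Washing addresses bound peptides, but the alanine remains, and that change may itself increase an HtrA's subunit count. Whether it does so in moss proteins needs testing. Reinstate each serine in the same construct, purify natively, and check length on a gel and activity against β-casein. Then compare each substrate-free pair at identical concentration and pH. Tabulate the wild-type states, noting separately any assembly confined to a mutant. Where the active protein will not stay intact, flag that entry as provisional.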